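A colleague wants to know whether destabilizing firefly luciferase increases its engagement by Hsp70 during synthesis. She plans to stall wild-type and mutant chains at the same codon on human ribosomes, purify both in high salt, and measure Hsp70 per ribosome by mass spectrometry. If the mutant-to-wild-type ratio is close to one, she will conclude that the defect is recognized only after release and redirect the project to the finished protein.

The ratio cannot support that decision until she knows where the Hsp70 sits. Luciferase complexes prepared this way carry roughly 0.2 Hsp70 per 60S at any chain length, and its detectable crosslinks go to ribosomal protein eL24 instead of the chain. My own suspicion is that the wash, by removing most of the 40S, loosens part of eL24 enough for Hsp70 to grip it. Her two samples could therefore give a ratio of one even if the chains attract very different amounts of chaperone in cells.

She should first blot short and long versions of both variants beside chain-free 60S given the same wash. The blot needs antibodies against Hsp70 and a protein from each subunit, plus an intact 80S reference lane. In the mass spectrometry data, dividing each iBAQ abundance by the large-subunit mean will show whether there is about one chain per particle and how much 40S remains. Any excess Hsp70 should be tested for length dependence and direct crosslinks to luciferase.

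If both variants match the empty subunits, she should report likely ribosomal background and keep the cotranslational arm of the project open.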